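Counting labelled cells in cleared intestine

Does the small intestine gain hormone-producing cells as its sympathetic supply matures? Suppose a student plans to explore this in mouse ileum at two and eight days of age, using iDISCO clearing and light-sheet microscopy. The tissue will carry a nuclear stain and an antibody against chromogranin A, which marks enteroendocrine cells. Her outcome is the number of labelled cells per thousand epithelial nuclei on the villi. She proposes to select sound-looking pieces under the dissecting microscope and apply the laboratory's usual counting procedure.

The usual procedure suits this question. Selection by eye becomes unsafe when the outcome is sympathetic innervation, measured as tyrosine hydroxylase intensity across the wall. Reconstructed images of cleared neonatal mouse ileum show that an apparently sound piece can lack part of its outer coat, including the myenteric plexus, and that incoming axon bundles stain intensely for that enzyme. Two such pieces need not contain equivalent nerve tissue.

The student, however, takes both her numerator and her denominator from the villus epithelium. This layer faces the lumen and contains neither the myenteric plexus nor the mesenteric bundles. Her ratio is the same however much outer muscle or mesentery accompanies the piece, so the count proceeds in the ordinary way.

1. Take a sound-looking piece from the same relative position along the ileum of each pup, because cell composition varies along the intestine.
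2. Stain and clear both ages together, and image at a resolution that separates neighbouring nuclei.
3. Code the files, then choose villi by a systematic rule with a random start, so that villi rich in labelled cells are not favoured.
4. Outline the epithelium of each chosen villus from base to tip.
5. Count all nuclei within the outline, and count those belonging to chromogranin A-positive cells. Work in three dimensions so that a cell spanning several slices is scored once.
6. Pool the counts within each pup and calculate 1,000 × labelled cells ÷ epithelial nuclei.

The student should select her pieces as proposed and compare the two ages using one value per pup, with litter accounted for in the analysis.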